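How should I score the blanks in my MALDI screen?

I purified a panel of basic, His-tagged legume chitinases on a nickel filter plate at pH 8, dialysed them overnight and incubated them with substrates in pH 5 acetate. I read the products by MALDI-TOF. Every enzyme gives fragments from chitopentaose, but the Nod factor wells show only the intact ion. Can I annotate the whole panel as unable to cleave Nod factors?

Score them as unresolved. Your instrument reports only what happened in the well, and that purification and buffer can leave a chitinase active on oligomers yet apparently inert towards Nod factors. Every well shared the treatment, so agreement across the plate does not exclude this.

Repeat the purification cold, well away from each tagged protein's pI. Use pH 7.5 for those near 9. Preload the collection plate with glycerol equal to the eluate volume, plus enough 500 mM sodium acetate, pH 4.0, to give pH 7.0. Work out that amount with blank buffer, and mix as soon as you elute.

Drop the dialysis plate. Dilute the fresh proteins strongly, to 0.25 µg/mL, in 25 mM potassium phosphate at pH 7.0 containing 60 µM Nod factor, 0.5% DMSO and 10 µg/mL BSA. Include empty-vector wells. After 12 hours at 37 °C, extract with n-butanol and search for acylated fragments, desalting before spotting if necessary.

Apply all the changes, because the decisive one has not been identified. They are proven for only one enzyme, and related hydrolases do work in acid, so retest remaining blanks fresh at pH 5, 6 and 7.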